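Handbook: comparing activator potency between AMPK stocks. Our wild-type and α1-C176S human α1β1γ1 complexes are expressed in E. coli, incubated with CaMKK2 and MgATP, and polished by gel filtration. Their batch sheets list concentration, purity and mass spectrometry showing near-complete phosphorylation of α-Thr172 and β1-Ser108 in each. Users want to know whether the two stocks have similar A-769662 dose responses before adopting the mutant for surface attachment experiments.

Compare these stocks directly with ordinary dose-response curves. C176S can mislead when used untreated from bacteria, because it lacks the pocket-stabilising Ser108 phosphate that wild-type acquires by itself. Here both stocks have been through CaMKK2 treatment and have matching occupancy at both sites. That difference is absent, and no further preparation is needed.

1. Thaw both stocks on ice and dilute them to the same concentration in the same buffer. Equal handling keeps storage and dilution effects out of the comparison.
2. Choose an enzyme amount and reaction time that give linear product formation, including at the highest activator dose. Substrate depletion would flatten the top of the curve.
3. Prepare one A-769662 dilution series spanning baseline to plateau, with constant DMSO. Using it for both proteins prevents dilution errors from appearing as potency differences.
4. Hold peptide, ATP and magnesium constant, and include vehicle and no-enzyme wells. These provide basal activity and background, respectively.
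5. Run the proteins side by side in replicate, and repeat on separate days. This shows how much of any gap is ordinary assay variation.
6. Subtract background and fit rate = basal + (maximum − basal) × c^h / (EC50^h + c^h), where c is activator concentration and h is the Hill slope. The fit separates potency from the size of the response.
7. Report basal specific activity, EC50 and maximum divided by basal, each with a confidence interval. Fold activation alone can hide a change in basal rate.
8. Adopt the mutant if the differences fall within the tolerance set beforehand for the project. A reproducible difference can be read as an effect of the substitution on the phosphorylated enzyme.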